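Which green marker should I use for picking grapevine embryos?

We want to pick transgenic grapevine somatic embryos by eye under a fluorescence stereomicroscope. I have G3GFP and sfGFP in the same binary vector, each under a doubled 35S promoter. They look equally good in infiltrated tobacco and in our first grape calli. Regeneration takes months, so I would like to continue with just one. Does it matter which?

Take both through one round of regeneration, with sfGFP as your provisional favorite. You will be picking embryos, and equal brightness in callus does not guarantee equal brightness there. In cotton, G3GFP pales during somatic embryogenesis while sfGFP and Clover hold their signal, even with vector and promoter unchanged. Doubled 35S can still light up cotton embryos at four months, so the protein is the first suspect when they fade.

Follow several independent grape lines per construct through callus, matched embryo stages and young plantlets. Lock the illumination, exposure and gain, subtract readings from equivalent empty-vector tissue, and divide G3GFP brightness by sfGFP brightness at each stage. A consistent drop after differentiation argues against G3GFP. If the two dim together, examine the promoter or tissue. Check faint embryos by PCR and western blot before calling them escapes.

The cotton evidence is qualitative and limited to one cultivar, and G3GFP has worked in other crops. If both stay easy to see in your embryos and plantlets, use either.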